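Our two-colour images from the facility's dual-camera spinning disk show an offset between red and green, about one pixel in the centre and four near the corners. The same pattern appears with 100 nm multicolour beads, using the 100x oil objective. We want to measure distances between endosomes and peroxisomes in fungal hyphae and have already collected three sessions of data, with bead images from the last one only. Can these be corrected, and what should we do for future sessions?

Yes, the last session should be correctable, and probably the other two. An offset that grows towards the corners suggests a magnification or rotation difference on top of a shift.

Fit an affine transform to bead centres across the field, using Fiji's descriptor-based registration, for example. Test it on beads excluded from the fit, aiming for residuals below about 0.3 pixels, and try a second-order polynomial if the corners remain off. Apply it to organelle coordinates measured in the raw images, which avoids interpolation.

For the earlier sessions, ask whether the cameras or dichroic were moved, and image beads again to gauge stability. Check the correction on anything visible in both channels, such as autofluorescent specks, but never align endosomes to peroxisomes, since that removes real separation. If you can't validate those sessions, use them only for distances well above the day-to-day variation.

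In future, take bead z-stacks every session after warm-up, at 0.1 to 0.2 µm steps, with the same optics, binning and camera crop. These also give you the axial offset for 3D distances. Keep hyphae near the centre, acquire both channels simultaneously because endosomes move quickly, and check bleed-through with single-colour strains. Report the residual registration error alongside your distances.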